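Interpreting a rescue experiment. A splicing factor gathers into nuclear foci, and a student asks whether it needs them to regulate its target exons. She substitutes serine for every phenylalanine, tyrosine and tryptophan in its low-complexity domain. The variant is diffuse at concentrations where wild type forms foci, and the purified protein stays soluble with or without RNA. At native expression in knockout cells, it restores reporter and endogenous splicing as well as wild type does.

A hasty critic would wrongly reject this result because so many residues were changed. Broad substitutions mislead when activity is lost, since some aromatics have additional jobs. TDP43, for example, loses splicing support from two tryptophans even when its helix is spared, although changing only phenylalanines suffices to block droplets. Here the variant retains activity, so there is no defect to misattribute and no narrower mutant is needed. Accept the ordinary reading: detectable condensation is dispensable for these exons in these cells. Submicroscopic assemblies remain possible.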